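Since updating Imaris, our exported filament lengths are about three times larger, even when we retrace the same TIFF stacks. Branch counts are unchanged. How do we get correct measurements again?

The voxel size is almost certainly being read differently on import, which changes lengths while leaving branch counts alone. If your pixels are about 0.33 µm and Imaris now defaults to 1, that would give you the threefold increase.

Open an affected stack, go to Edit, Image Properties, Geometry, and compare the X, Y and Z voxel sizes and units with the original microscope file or an .ims file from before the update. Don't rely on the TIFF, as its calibration may be missing. Enter the correct values, save as .ims and retrace one neuron, checking any diameter settings you chose under the wrong scale. Its length should closely match your old result. Existing filaments may not rescale with the image, so verify one before re-exporting the rest.

Avoid simply dividing the exports by three. That only works if all three axes are off by the same factor, and Z often isn't.

If the voxel sizes are right, check that you're exporting the same statistic in the same units. If you are, measure a known distance in both Imaris and Fiji and send the example to Imaris support.

For future stacks, convert the native microscope files directly or set the voxel size in Imaris File Converter, and recheck everything imported since the update.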